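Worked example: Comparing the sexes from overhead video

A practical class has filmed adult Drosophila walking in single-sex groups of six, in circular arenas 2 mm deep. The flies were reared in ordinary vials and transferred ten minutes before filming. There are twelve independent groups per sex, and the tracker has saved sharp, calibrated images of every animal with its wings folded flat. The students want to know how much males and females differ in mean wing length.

Measure between the same wing landmarks in each fly, using a scale calibrated at wing level. Average within each arena, then report the difference between the sexes with a confidence interval based on twelve groups each.

A 2 mm ceiling would be a concern if the outcome were behaviour, since it changes walking more in females and can imitate a sex difference. Here the outcome is wing length, which was fixed before the flies entered the arena. The existing recordings are suitable, and the ordinary comparison stands.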